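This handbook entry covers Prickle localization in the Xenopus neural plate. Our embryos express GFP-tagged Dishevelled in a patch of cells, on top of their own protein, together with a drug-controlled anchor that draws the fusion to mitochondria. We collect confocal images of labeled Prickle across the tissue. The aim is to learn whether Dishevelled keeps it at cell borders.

1. Image as soon as the fusion leaves the borders, then hourly. Released partners can return within an hour, so late images can mislead.
2. Measure cytoplasmic Prickle in equal circles, cell by cell outward, and take references where it reaches baseline. Untargeted neighbors may also respond.
3. Stain for native Dishevelled and vary the fusion dose. Sudden capture can disrupt complexes despite untagged protein, producing effects that permanent loss does not.
4. Compare with drug-only and anchor-only embryos. These effects are known from fly wings and need checking in frogs.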